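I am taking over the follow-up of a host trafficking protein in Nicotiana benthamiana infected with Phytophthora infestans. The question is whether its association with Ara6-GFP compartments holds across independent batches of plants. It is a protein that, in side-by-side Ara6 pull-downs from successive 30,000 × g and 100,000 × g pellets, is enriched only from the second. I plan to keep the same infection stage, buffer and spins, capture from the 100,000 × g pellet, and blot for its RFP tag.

Before I agree to throw away a medium-speed pellet, I should think about what is in it. In this very host, tagged P. infestans RXLR effectors come down with Ara6 or clathrin mostly from the 30,000 × g material, and poorly from the later pellet. Both crude pellets contain bait and effector, so someone choosing by vesicle size or by an input blot can end up with the worse one.

My choice has a different basis. It rests on recovery of this particular protein after capture from both pellets, under the conditions I will use. That is exactly the comparison I would otherwise have to make, and it favours the faster spin.

For each batch I will do the following.

1. Homogenize a fixed mass of infected leaf in cold, detergent-free buffer and filter it.
2. Clear at 1,000 × g for 10 min, then at 16,000 × g for 40 min.
3. Spin for 1 h at 30,000 × g and take the supernatant. Skipping this would change what ends up in my final pellet.
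4. Spin that supernatant for 1 h at 100,000 × g and gently resuspend the pellet.
5. Pre-clear with 20 μL of control beads for 1 h, then incubate with 20 μL of anti-GFP beads overnight at 4 °C.
6. Wash without detergent, elute, and blot for my protein, Ara6, and ER, Golgi and chloroplast markers.
7. Process leaves containing an extracellular RFP-tagged protein in the same way as a negative control.

I will count a batch as supporting association when the eluate retains my protein and Ara6, with the organelle markers and negative control undetectable. I am not after effectors or a full inventory, so a second capture is unnecessary. I'll work from the 100,000 × g pellet as planned.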